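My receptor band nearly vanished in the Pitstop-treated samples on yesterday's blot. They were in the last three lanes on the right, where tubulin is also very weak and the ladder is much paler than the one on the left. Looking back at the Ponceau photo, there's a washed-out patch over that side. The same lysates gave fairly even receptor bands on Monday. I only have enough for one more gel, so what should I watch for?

Watch the transfer, because that is almost certainly what failed. The washed-out Ponceau patch, weak tubulin and pale ladder all show that protein didn't reach the right side of the membrane, and Pitstop can't affect a ladder. Monday's even bands are the better guide, so don't quantify yesterday's blot.

The likeliest cause is trapped air or poor contact. Assemble the sandwich wet and roll it gently after each layer, right out to the edges. Next is uneven pressure, so replace flattened sponges and check that the cassette closes snugly, or that the plates are clean and level if you use a semi-dry system. The other possibility is incomplete wetting. PVDF should turn uniformly translucent in methanol before going into buffer, and it must stay wet. Use fresh transfer buffer, enough to cover the whole gel in a tank.

Before using the last of your samples, transfer a spare lysate loaded across a whole gel with the same equipment. If the Ponceau is even, go ahead. If the patch returns in the same place, change the cassette or borrow another unit.

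On the real gel, alternate control and Pitstop samples in the central lanes, with a ladder on each side, so that a local fault can't mimic a drug effect. Photograph the Ponceau before blocking, and keep the gel until you have seen it, since a Coomassie stain will show whether protein was left behind. If you still have Monday's membrane, keep that too, as you can reprobe it without using any lysate.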